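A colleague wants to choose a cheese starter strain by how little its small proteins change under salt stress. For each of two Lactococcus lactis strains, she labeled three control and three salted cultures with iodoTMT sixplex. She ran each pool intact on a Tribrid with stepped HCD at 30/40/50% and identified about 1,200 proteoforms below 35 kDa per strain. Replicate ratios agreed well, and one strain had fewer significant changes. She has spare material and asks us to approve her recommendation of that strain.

A quick approval would treat proteoforms that were never measured as proteoforms that did not change. At her collision energies, intact proteins often fragment well enough to be named while releasing too few reporters. Agreement among the surviving ratios says nothing about how many are missing, so the apparently steadier strain may simply have had fewer proteoforms tested.

She should first count, for each strain, the cysteine-containing identifications and the share of those with all six reporters. The usable number equals identifications × cysteine-containing fraction × reporter completeness. A reasonable expectation is 1,200 × 0.4 × 0.25, which is only 120.

If her counts are similarly low, she should rerun the spare material with two MS2 scans on each precursor: CID at 25% for identification and HCD at 80% for quantification. Despite about 30% fewer identifications, the estimate rises to 840 × 0.4 × 0.6, or around 200. These settings and factors are not established across instruments, so a short pilot should supply her own completeness value.

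For the rerun, she should use a 2 m/z isolation window and stepped FAIMS voltages, including more negative ones for the smallest proteins. Reporters should be combined in FLASHDeconv across identified and unidentified scans within 10 ppm in deconvolved mass and 30 seconds. Only entries with a cysteine and six channels belong in the statistics, and reporters on cysteine-free entries should be flagged as likely co-isolation.

Compression can also make a strain look stable. She can gauge it by adding a proteome labeled at known ratios to a different, uniformly labeled one. If coverage remains too thin, she can fractionate each pool, at a steep cost in instrument time.

Finally, she should compare the sizes of the salt responses among proteoforms quantified in both strains and list the rest as unmeasured or not comparable. The recommendation should wait for that comparison and state how much it covers.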